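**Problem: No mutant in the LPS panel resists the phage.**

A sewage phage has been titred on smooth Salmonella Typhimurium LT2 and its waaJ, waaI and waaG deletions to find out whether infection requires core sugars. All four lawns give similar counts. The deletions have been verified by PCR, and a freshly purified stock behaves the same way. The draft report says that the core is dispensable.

**Possible cause:** Cutting the core's main chain also removes the O-antigen attached to it. Proteins that were shielded may then serve as receptors. The entire panel can therefore stay sensitive even when infection of LT2 depends on a core sugar.

**Remedy:** Test a core change that leaves O-antigen in place.

1. Delete waaB, which adds the branch galactose Gal II, and prepare a complemented strain.
2. Compare their LPS with wild type on a silver-stained gel. The O-antigen ladder must look normal, because a thinner coat could admit the phage to the protein.
3. Make ΔwaaL, which lacks O-antigen but has a complete core.
4. Calculate efficiency of plating as mutant titre divided by reference titre. Refer smooth mutants and ΔwaaL to LT2, and refer truncations to ΔwaaL.
5. Assay adsorption on every strain, including those that plaque. Begin with 0.01 phage per cell for 20 minutes, adjusting from an LT2 time course. Pellet the cells and calculate 1 − (supernatant titre / cell-free control titre).

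**Interpretation:** Resistance in ΔwaaB that complementation reverses means the wild-type route needs Gal II, whatever the truncations show. Continued sensitivity clears only Gal II and leaves the main chain unresolved. A truncation that binds poorly but plaques normally suggests that the core assists attachment to rough cells. If ΔwaaL is more sensitive than LT2, O-antigen is a barrier. If it is resistant, O-antigen is required and truncations cannot answer the question.

**Confirmation:** Preincubate the phage with purified LPS. If it binds Gal II, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not. Delete candidate proteins such as OmpC in both smooth and rough backgrounds. Evidence for this change of route is narrow and its frequency is unknown, so rely on these checks before revising the report.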